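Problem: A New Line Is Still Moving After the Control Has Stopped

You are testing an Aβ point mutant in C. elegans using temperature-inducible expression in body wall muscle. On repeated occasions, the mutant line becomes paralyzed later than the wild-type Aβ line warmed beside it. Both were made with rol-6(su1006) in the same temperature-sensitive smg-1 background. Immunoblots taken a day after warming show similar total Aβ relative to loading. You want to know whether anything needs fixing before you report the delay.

Both lines are Rollers, so the marker does not account for the gap. It becomes a concern when a Roller is compared with an intestinal GFP strain. With the same Aβ construct, the Roller is expected to paralyze later despite its disturbed movement, and it can seem protected for that reason alone. Your control shares the marker and background, and your blots address the other common explanation, lower expression.

Proceed with the normal analysis.

1. Confirm that you have at least three runs, each with three populations and over 100 animals in all per genotype.
2. Draw the curves of unparalyzed fraction versus time, and find each line's halfway time, T50.
3. Subtract the control's T50 from the mutant's T50 for each run, and report the mean difference and its variation.

Apply no correction for rolling. You can describe the mutant line as showing delayed paralysis at comparable Aβ levels. As with any integrated transgene, independent lines add confidence that the construct is responsible, but the present comparison needs no repair.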